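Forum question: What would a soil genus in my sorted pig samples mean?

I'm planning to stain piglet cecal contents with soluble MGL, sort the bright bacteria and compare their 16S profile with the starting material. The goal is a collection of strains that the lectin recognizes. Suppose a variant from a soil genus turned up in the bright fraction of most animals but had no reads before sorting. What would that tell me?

Best answer: A sorted fraction can contain variants undetected in the input, and strains matching them can bind specifically, however foreign they look. That is known for human feces sorted with MGL or langerin. In piglets, losing a binder by deleting such a variant is a risk to check.

Your variant would be a lead. Give it no enrichment score, since you have no measured denominator. Sequence equal event counts from the bright and dark gates of one stained sample, plus a sample-free blank that has been stained and sorted. Concentration in the bright gate raises its priority, whereas an even split makes the recurrence uninformative about binding. Reads in the blank suggest an outside source, even if the organism binds.

Then grow every matching species in pure culture and stain in buffer with 2 mM CaCl₂. Accept binding only if 100 mM GalNAc and 10 mM EGTA each block it separately. That describes the strain as grown, without placing it in your sort or your piglets. For a strain collection, keep the variant and follow it up.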